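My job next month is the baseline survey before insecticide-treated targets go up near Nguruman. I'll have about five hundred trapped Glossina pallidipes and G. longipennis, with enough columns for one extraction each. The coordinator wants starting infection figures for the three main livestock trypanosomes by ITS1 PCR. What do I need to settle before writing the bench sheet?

The choice of tissue matters most. If I grind everything, I may count flies that only drank infected blood last week. Going by experience at the bench, an abdomen can stay positive as long as eight days after such a meal, whereas a head clears in about a day. I'll therefore spend each column on the head and proboscis together, which picks up T. vivax, T. congolense and T. brucei, and store the abdomens. My bench sheet will specify a fresh blade for every fly, and my baseline table will say "DNA detected" where I would have written "infected."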